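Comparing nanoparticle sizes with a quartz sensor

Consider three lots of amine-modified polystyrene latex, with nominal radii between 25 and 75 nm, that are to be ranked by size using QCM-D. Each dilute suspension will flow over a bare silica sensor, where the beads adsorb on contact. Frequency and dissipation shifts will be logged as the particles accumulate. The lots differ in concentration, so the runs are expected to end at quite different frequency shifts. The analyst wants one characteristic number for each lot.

The appropriate number is the acoustic ratio, ΔD/|Δf|, extrapolated linearly to zero frequency shift. A ratio taken at the end of a run depends on how crowded the surface has become, whereas the intercept represents particles with no close neighbors.

Whether this extrapolation is suitable depends on how the particles are attached. For liposomes and exosomes held above the sensor on tethers, the ratio follows a power law, gaining about 40% for every tenfold decline in |Δf|. Their intercepts change with the fitting window, and such samples must be compared at equal |Δf|. The beads in this example rest on the silica itself. Directly adsorbed latex does not show that power-law drift, so the conventional analysis applies.

Begin with a steady baseline in the liquid used to suspend the beads. Use the same liquid, sensor preparation, overtone and frequency normalization for all three lots. Zero both signals just before adsorption, because an offset has its largest effect on the small shifts that matter here.

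For each run, calculate ΔD/|Δf| point by point and plot it against |Δf|. Discard the earliest points, where the shifts are comparable to noise. Fit the remaining low-coverage portion to

ΔD/|Δf| = R₀ + m|Δf|,

where m describes the change with loading and R₀ is the intercept. The runs need not end at the same shift, provided each supplies enough low-coverage points to define its line. Repeat the measurement to estimate the uncertainty in R₀, and state its units and the overtone used.

For beads of the same material and surface chemistry in this size range, a larger intercept indicates a larger particle. The analyst should therefore report R₀ for each lot and rank the sizes in that order.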